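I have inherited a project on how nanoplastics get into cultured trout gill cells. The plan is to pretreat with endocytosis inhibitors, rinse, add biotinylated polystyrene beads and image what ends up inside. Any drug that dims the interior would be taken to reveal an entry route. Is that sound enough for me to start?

Internal signal comes from beads first attaching and then entering, so a change in either could dim it. With DNA nanostructures on endothelial cells, pretreatment can lower surface signal too. Gill cells may behave differently, so I'll add a surface stain and nuclear counts, and compare each signal with vehicle per cell and per area. Lost or shrunken cells mean repeating more gently. If healthy cells show less surface signal, I'll first try diluting beads on controls to match it. In that case, I'll name a route only if treated cells still take up less.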